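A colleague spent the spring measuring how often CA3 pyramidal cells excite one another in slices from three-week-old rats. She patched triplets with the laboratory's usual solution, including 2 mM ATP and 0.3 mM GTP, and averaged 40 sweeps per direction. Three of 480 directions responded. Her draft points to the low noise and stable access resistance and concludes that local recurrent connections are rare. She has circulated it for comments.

These counts come from tissue already sprayed with internal solution by approaching pipettes. Its ATP and GTP may mute synapses beforehand, so flawless recordings can show under 1% where 4–5% of directions are connected. Her conclusion is therefore premature. She should alternate matched slices between her recipe and one omitting both nucleotides, test about 500 directions with each, and estimate the ratio of detection rates with animal-level intervals. The effect is not firmly established, so that comparison must decide. For now, she can claim only 0.6% detected with this solution.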